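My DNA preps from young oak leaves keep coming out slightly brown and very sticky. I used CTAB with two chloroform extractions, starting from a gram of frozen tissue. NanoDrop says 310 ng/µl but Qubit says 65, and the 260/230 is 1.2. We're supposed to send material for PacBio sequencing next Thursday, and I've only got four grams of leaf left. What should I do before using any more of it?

Hold back the remaining leaf and try rescuing your existing DNA first. The stickiness is most likely polysaccharide and the brown colour oxidised phenolics. Trust the Qubit, since these contaminants and leftover RNA can inflate the NanoDrop reading. Ask the facility today what mass and fragment size they need, because 100 µl of your prep holds 6.5 µg, which may be enough.

Treat half a prep with RNase A if you haven't already, adjust to 1 M NaCl, and extract once with chloroform. Slowly add 0.3 volumes of ethanol to the aqueous phase, spin out the polysaccharide, then precipitate the DNA from the supernatant with another 1.7 volumes. Wash twice with 70% ethanol, redissolve in 10 mM Tris, and finish with 0.45x AMPure PB beads. Aim for colourless DNA with a 260/280 near 1.8, a 260/230 near 2.0, and a NanoDrop reading within about 1.5 times the Qubit. Check by Femto Pulse or pulsed-field gel that most exceeds 30 to 40 kb.

If it stays brown, extract again from just 0.5 g, as oxidised phenolics can bind irreversibly. Grind in liquid nitrogen and wash the powder in 10 ml of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with 1% fresh mercaptoethanol. Spin at about 3,000 g for five minutes and repeat until the supernatant is clear and runny. Lyse in 10 ml of CTAB containing 1.4 M NaCl, 2% PVP and 2% mercaptoethanol for 30 to 45 minutes at 60°C, then continue with RNase and chloroform. Use wide-bore tips, precipitate briefly at room temperature, and hook the DNA out if you can, which leaves more contaminants behind.

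Scale up only once that trial passes. If it hasn't by Monday, try a Qiagen Genomic-tip cleanup, or ask whether the facility can extract from isolated nuclei. Keep two grams at -80°C for that purpose.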